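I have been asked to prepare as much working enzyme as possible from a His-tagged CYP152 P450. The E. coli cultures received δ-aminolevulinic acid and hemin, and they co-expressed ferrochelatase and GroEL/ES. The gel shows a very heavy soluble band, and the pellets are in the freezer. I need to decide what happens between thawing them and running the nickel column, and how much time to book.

Above all, I should incubate the clarified lysate with hemin for 16 hours before purifying. The dose is 0.02 mg per mg of total lysate protein. Even with those supplements, strong expression can leave about half the enzyme without heme, and a gel cannot show that. Much of this apoprotein still binds heme after lysis. Afterward I will spin out the precipitate, run Ni-NTA and desalt, expecting roughly 75% occupancy and 1.5 times the holoenzyme. The evidence covers few enzymes, so I will purify an untreated aliquot too. I am booking an extra day.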